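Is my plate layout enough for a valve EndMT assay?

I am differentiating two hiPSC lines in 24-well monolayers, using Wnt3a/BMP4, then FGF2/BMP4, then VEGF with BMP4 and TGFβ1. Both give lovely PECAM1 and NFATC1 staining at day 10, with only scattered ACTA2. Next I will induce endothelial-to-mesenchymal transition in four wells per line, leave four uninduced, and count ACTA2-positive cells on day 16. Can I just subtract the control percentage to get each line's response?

That subtraction could make a responsive line look unresponsive. With your cocktail, uninduced cells can shed PECAM1 and NFATC1 by day 16 and come to resemble induced cells, however little ACTA2 they had at the outset. The likely reason is that BMP4 and TGFβ1 both promote EndMT. Unless you have already shown that these batches hold steady, remake them using VEGF alone.

1. Keep your Wnt3a/BMP4 and FGF2/BMP4 stages.
2. Replate on day 4 onto Matrigel at 100,000 cells/cm². Use E6 containing 100 ng/mL VEGF-165, with 10 µM Y27632 for the first 24 hours.
3. Give fresh E6 with 100 ng/mL VEGF every two days through day 10. Do not add BMP4, TGFβ1 or FGF2.
4. Collect day-10 reference samples and run flow cytometry. GATA4, PECAM1 and NFATC1 should each label roughly 85–90% of cells, though that expectation applies only to these progenitors in E6.
5. Leave controls in 100 ng/mL VEGF until day 16. Do not economize, because stability on less has not been established.
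6. For those same six days, switch induced wells to E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1, without VEGF.
7. Qualify each line by comparing its reference sample with both day-16 groups. Good controls still form cobblestones, express PECAM1, have NFATC1 in their nuclei, and show no substantial rise in COL1A1, POSTN, CDH2 or TWIST1. In any RNA-seq, they should sit beside the reference and apart from induced cells.

Then do your subtraction. Expect about one control cell in seven to be ACTA2-positive, against about half after induction. PECAM1 sorting might reduce the background, but is untested with this recipe.

The evidence covers just one line, and other groups report mixed results, with drift sometimes arriving much later. Stain a time course of uninduced wells to see how your two lines behave.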